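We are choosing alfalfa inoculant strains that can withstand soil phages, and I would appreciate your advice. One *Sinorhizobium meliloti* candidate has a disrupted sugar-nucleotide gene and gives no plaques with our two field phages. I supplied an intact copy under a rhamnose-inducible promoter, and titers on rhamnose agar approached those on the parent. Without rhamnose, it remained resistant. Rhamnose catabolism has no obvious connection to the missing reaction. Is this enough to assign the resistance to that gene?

Not yet, because the plaques could come from feeding the cells rhamnose. Sugars can suppress metabolic defects by routes that pathway diagrams do not predict, sometimes without any recovery in bulk polysaccharide. Whether rhamnose does so in your organism is an open question that one more strain will answer.

Put the empty vector into the candidate. Titer both phages on it, on the complemented candidate and on the parent, using agar with and without rhamnose. Express each result as a fraction of the parent's titer on that agar.

Look first at the empty-vector strain on rhamnose. If it still resists, you can assign the restored infection to the gene. If it becomes somewhat sensitive, only the complemented strain's extra sensitivity counts. If it matches the complemented strain, repeat with a non-sugar inducer.

Also plate the original candidate with galactose and other sugars. Plaques there would mean its resistance depends on the medium, which matters for an inoculant that will encounter sugars around roots.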